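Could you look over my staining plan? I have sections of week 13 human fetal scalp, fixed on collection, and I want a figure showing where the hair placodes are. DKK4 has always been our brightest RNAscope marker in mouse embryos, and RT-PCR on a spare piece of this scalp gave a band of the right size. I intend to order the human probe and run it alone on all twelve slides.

Expect those slides to be blank. DKK4 is essentially undetectable in uncultured human fetal skin, and PCR amplifies transcripts too scarce to stain. Add EDAR to locate placodes and confirm RNA preservation. To validate the DKK4 probe, culture fresh human fetal skin on filters for about 20 hours at 37°C in DMEM with 5% fetal bovine serum, 250 ng/mL WNT3A and 500 ng/mL RSPO2, alongside vehicle. If stimulated skin stains and native placodes do not, report DKK4 as below detection. If neither stains, troubleshoot probe and stimulation. Evidence is limited, so keep these controls.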